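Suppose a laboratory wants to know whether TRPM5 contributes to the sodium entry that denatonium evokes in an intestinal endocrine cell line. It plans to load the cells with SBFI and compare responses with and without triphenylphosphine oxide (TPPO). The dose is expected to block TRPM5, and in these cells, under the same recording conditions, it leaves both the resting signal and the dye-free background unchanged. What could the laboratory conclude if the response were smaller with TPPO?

A signal recorded in the presence of a blocker contains both the response to the agonist and anything the blocker does by itself. The second contribution can be large. In HGT-1 gastric cells, 500 μM TPPO raises the SBFI signal about as much as caffeine does, so adding the drug fails to reveal caffeine's dependence on TRPM5. Nicotine at 5 μM lowers the resting signal in those cells, and some of its apparent inhibition may reflect that drop. An untried blocker should therefore be run alone and with agonist at several doses.

In the present example, that concern has already been met. The chosen dose moves neither baseline nor background in the cells being studied, so there is no shift to confuse with inhibition.

The ordinary analysis applies. Subtract the solvent signal from the denatonium signal, subtract the TPPO signal from the signal with both compounds, and compare the two differences across independent cultures. If the second is consistently smaller, the laboratory should report it as supporting evidence that TRPM5 contributes to sodium entry.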